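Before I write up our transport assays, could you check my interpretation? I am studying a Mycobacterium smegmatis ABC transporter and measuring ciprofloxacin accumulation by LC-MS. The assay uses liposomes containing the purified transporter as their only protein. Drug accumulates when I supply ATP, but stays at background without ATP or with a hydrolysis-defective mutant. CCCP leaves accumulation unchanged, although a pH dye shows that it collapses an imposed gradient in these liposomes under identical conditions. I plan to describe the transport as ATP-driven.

Most people would first compare transport with and without ATP and take the CCCP result as supporting evidence. That is the right approach here.

An unchanged drug level after CCCP can mislead in intact mycobacteria, where many pumps operate behind a complex envelope. There, a proton-driven exporter may go undetected even though a control dye responds, and candidates need testing by knockdown, fixation and complementation. Your liposomes contain just one protein, so there is no unidentified pump to overlook. You also control the energy supply directly.

Go ahead with the standard analysis. Normalize the drug signal to your internal standard and to the amount of reconstituted protein. Subtract the matching value without ATP, then plot wild type, wild type with CCCP, and the hydrolysis-defective mutant across independent reconstitutions. If you report rates, use the linear part of the time course.

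Describe the transport as ATP-driven, resting that claim on the nucleotide requirement and the mutant, and add that CCCP had no detectable effect. Keep the conclusion to the reconstituted protein, since its contribution in cells is a separate question.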